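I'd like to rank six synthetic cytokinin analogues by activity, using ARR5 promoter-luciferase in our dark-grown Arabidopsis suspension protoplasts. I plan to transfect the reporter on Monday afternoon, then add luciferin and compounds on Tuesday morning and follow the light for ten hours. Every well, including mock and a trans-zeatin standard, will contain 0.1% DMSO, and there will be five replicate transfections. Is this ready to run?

Solvent effects are the usual concern with a compound series, but your DMSO is matched throughout, so it won't favour one treatment.

I would look instead at the gap between giving the cells a reporter and giving them something to report. A product that forms without stimulation can build up through such a gap, until new synthesis makes little visible difference. The difficulty grows if the cells can mount only a modest response in the first place.

Both apply to your plate. By Tuesday, basal light will be high and most induction will be hidden, probably by luciferase already made. The cells' own B-type response regulators also appear to be limiting. Your analogues would bunch near the mock, and you could discard active ones or rank them on noise.

So it isn't ready yet. Transfect on Monday morning and start reading about six hours later. Co-express ARR2 too, since with reporter alone even zeatin may add less than a tenth to the integrated light. For 200,000 protoplasts, use 3 µg reporter and 1 µg ARR2 plasmid, which should enlarge the hormone-specific signal roughly seven- to thirtyfold. Add 200 µM D-luciferin at hour six and your compounds at hour seven, with the zeatin standard at 1 µM. Leave the instrument reading every five minutes until hour seventeen, and rank the analogues by area under the curve after subtracting the matched mock.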